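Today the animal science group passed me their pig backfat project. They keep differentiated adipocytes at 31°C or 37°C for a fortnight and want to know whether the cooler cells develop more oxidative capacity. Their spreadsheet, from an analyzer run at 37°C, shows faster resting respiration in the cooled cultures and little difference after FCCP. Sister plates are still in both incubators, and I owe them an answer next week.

I can't tell them "no gain" yet. In mouse fat cells adapted to 31°C, a warm assay leaves the resting increase intact but can flatten a real difference in the uncoupled maximum. I don't know whether pig cells do the same, so I need to check.

I'll use the sister plates to measure both cultures at each temperature, subtract the rotenone/antimycin rate, and compare FCCP peaks at matched assay temperatures. If the cooled cells pull ahead only at 31°C, and an interaction test agrees, the original run was hiding extra capacity.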